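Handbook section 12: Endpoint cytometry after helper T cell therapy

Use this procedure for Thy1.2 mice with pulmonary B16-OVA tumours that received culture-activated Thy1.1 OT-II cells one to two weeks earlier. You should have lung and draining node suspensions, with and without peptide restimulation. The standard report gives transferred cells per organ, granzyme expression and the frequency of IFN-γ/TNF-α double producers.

These samples come from activated cells that have spent days near persistent antigen, where many donors can end up CD4-negative. That subset tends to be more cytotoxic and less polyfunctional, so a CD4 gate lowers counts and granzyme estimates while inflating double producers.

1. Retrieve the input purity and CD4 profile, because pre-existing negative cells could have expanded.
2. Omit CD4 enrichment, which discards negative donors permanently.
3. **Define donors as live Thy1.1-positive singlets, regardless of CD4.** This matters most, because every overall result uses this population. Set the boundary on untransferred tumour-bearing mice.
4. Divide donors by CD4, taking proportions from unstimulated tubes because peptide can lower staining.
5. Verify that negative donors express TCRβ, respond to peptide and lack CD8, B-cell, NK, myeloid and erythroid markers, to exclude contaminants. Stain permeabilised cells for CD4 to detect internalisation.
6. Report each readout for total donors and both subsets, so that differences remain visible.
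7. Remeasure the split for every organ and harvest day, since it varies and the supporting evidence covers only one receptor specificity.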